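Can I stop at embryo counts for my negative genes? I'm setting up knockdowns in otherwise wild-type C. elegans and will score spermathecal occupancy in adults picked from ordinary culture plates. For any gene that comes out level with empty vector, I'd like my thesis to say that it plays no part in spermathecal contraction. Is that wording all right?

That sentence needs movies behind it. Your test would clear gpb-2, yet roughly one transit in two fails when those knockdown worms are immobilized. If crawling helps force embryos out, it could be masking the weakness on plates, and your genes may or may not share that behavior. Immobilize young adults, record an early ovulation in each, and compare the proportion of failed transits with controls on identical mounts. Write "no defect detected" where both assays are normal, and "normal occupancy, role unresolved" for anything you don't film.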